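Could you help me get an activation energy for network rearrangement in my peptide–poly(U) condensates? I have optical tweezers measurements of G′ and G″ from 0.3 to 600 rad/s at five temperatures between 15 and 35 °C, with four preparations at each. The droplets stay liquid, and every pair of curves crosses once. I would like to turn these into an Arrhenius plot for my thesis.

Your curves arise from the summed responses of whatever relaxes stress around the bead. In condensates, that often means a quick mode assigned to chain conformation and a slow one assigned to network rearrangement. Your plot needs the slow time.

Inverting the crossing frequency may not supply it. When the quick mode has more than about a quarter of the slow mode's viscosity, that estimate sits nearer the quick time and can be over tenfold too short. If warming shifts the balance, the error changes along your plot and corrupts the slope. I would proceed as follows.

1. At each temperature, fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] jointly, summing over two modes. Use one set of nonnegative viscosities ηᵢ and times τ₀ < τ₁, with ω in rad/s. Take logarithmic residuals and try several initial values.
2. Test simpler versions using residuals and an information criterion. If τ₀ cannot be distinguished from zero, fix it there, leaving η₀ω in G″. Accept one mode where it is enough.
3. Bootstrap your preparations to get intervals on τ₁. If it is loosely determined, or 1/τ₁ falls below 0.3 rad/s, extend the sweep downward.
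4. Verify that η₀ + η₁ agrees with low-frequency G″/ω and, roughly, with viscosity from passive bead tracking.
5. Tabulate τ₁, τ₀ and η₀/η₁ against temperature.
6. Plot ln τ₁ against 1/T, with T in kelvin. If the plot is straight, multiply its slope by the gas constant, carrying the bootstrap through to the result.

Errors on τ₁ can approach 50%, so your temperature span may constrain the slope only weakly. Call the result an apparent activation energy, and mention that the slow mode's molecular identity is inferred.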